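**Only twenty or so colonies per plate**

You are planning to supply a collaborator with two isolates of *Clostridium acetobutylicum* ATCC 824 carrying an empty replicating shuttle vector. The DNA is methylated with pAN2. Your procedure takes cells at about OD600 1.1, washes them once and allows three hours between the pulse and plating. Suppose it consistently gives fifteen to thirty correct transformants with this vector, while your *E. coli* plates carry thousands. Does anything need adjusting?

**Assessment.** Nothing needs adjusting for this job. Modest counts are ordinary with this procedure, and *E. coli* plates are no benchmark for a clostridium.

**When the count matters.** Low yield becomes an obstacle when an experiment needs many independent transformants, or relies on a rare event such as integration of a non-replicating vector. For that work, the starting point is to collect cells at OD600 0.2–0.25, wash them twice in cold anaerobic buffer, include 10% (w/v) DMSO and let them recover for four hours or longer. The full combination gives around 3,000-fold more transformants from a methylated replicating plasmid in this strain. Not every lab sees the same benefit, so a group that needs it should run both procedures together before converting.

**Your case.** The vector replicates, the collaborator wants two isolates, and each attempt supplies at least fifteen. A higher efficiency would not change what you send.

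**Action.** Electroporate as you normally do, restreak two colonies on selective medium, and prepare them for shipment.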